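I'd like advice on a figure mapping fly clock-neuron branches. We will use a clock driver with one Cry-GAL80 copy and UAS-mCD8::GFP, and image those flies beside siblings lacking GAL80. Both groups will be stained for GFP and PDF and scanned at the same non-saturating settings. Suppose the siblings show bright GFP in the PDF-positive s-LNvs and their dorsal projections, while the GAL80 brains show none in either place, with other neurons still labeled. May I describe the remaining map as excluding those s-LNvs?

Yes, those images would support that description.

The statement is unsafe when it rests only on the s-LNvs being considered CRY-positive. With DvPdf-GAL4, for example, a single Cry-GAL80 copy clears the fifth s-LNv and one LNd while the PDF-positive s-LNvs stay labeled. That outcome does not predict what another driver or insertion will do, so each combination is judged from its own images.

Your comparison supplies exactly that evidence. PDF staining locates the cells independently of GFP. The siblings establish that your driver labels them, and the matched settings make the loss of signal meaningful. GFP in other neurons shows that the stain worked, and you would have examined the projections as well as the cell bodies.

Build the figure in the ordinary way. Show the two genotypes side by side with their PDF channels, give the insertions and copy number in the legend, and trace the remaining GFP branches. You need no additional repressor for this map. State that the PDF-positive s-LNvs are subtracted in this genotype.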